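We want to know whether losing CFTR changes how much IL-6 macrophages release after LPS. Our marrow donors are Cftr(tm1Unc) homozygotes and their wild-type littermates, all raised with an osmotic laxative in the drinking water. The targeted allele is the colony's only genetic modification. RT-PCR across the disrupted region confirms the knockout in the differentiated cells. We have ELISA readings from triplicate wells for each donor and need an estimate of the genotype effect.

Each reading reflects the cells' CFTR status, donor variation and well noise. CFTR can come from the mouse gene or from an added copy. In gut-corrected mice, the human FABP-hCFTR transgene is expressed in macrophages, so disrupting the mouse gene leaves a second source.

Here the targeted allele is the only modification, so that source is absent and the ordinary comparison measures CFTR loss. Average each donor's wells to reduce noise, then take natural logs. Calculate d, the knockout mean minus the wild-type mean, with a Welch confidence interval across donors. Exponentiate d and its limits to obtain the fold change.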